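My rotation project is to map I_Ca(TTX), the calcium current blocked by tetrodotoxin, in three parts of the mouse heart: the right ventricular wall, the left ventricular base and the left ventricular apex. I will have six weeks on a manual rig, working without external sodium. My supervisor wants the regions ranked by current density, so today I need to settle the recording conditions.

I should fill every pipette with N-methyl-D-glucamine (NMDG⁺) in place of the customary Cs⁺. Without external sodium, either Cs⁺ or K⁺ would escape through the sodium channels. Because tetrodotoxin stops that escape, it would stay in my difference traces and oppose the calcium signal. Cs⁺ hides the apical current completely, so my map would contain a false blank. NMDG⁺ cannot pass through the channels.

Inside, I need 150 mM NMDG⁺, 5 mM EGTA and 4 mM Mg-ATP at pH 7.3. Outside, I need 150 mM NMDG⁺, 10 mM HEPES, 10 mM glucose, 2 mM CaCl₂ and 1 mM MgCl₂ at pH 7.4. I'll adjust both with HCl/Tris base.

From −100 mV, I'll test −90 through −25 mV, subtract matching sweeps in 10 µM tetrodotoxin, and normalize to capacitance.

The unmasking has been demonstrated in the apex at room temperature. Other mouse ventricular regions carry outward current too and could be underestimated. All three regions will therefore get the same NMDG⁺ solutions, at room temperature.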